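Dear student,

Seeing resting yeast survive only somewhat longer on L-serine than on D-serine, you might decide that the nutrient does little. Untreated cultures would correct you. At high doses the mirror-image "blank" extends life too, by some unexplained route. Whenever a yardstick is biologically active, a comparison reveals only the difference between two treatments.

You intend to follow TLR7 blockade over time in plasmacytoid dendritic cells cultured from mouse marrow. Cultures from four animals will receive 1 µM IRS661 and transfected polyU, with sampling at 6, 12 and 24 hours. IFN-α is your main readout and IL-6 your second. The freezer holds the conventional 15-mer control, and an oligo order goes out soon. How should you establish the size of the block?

Taking that tube would mean trusting an untested blank, just as one trusts D-serine, and its activity would be booked to IRS661. There is one difference that changes the checks. D-serine imitates the treatment, whereas this oligo can oppose it, enlarging the apparent IL-6 block. Asking merely whether your control inhibits would let it through.

So would checking only your main readout. At 1 µM the 15-mer leaves agonist-driven IFN-α nearly unchanged, yet it can raise polyU-driven IL-6 and evoke both cytokines with no agonist present. This rests on one group's work, but is cheap to guard against.

Add two scrambles of IRS661 to the order, both fully phosphorothioated 20-mers free of the inhibitory motif, CpGs and guanine runs. Screen them at 1 µM beside vehicle, using medium, transfection reagent alone and complexed polyU. Choose one that follows vehicle for both cytokines in every condition, at each sampling time.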